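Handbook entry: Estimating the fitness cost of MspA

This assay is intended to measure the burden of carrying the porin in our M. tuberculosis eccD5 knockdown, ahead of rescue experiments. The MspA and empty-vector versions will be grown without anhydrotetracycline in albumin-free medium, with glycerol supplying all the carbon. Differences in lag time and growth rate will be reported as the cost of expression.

Comparing curves in standard 7H9 is customary, but counts metal toxicity as expression cost. This porin strain lags there without repression, although MspA leaves wild-type growth normal.

1. Prepare base without added zinc or copper. Each inhibits this strain at ordinary levels, so removing only copper probably fails. Iron is not inhibitory.
2. Grow both versions in this and standard base, with matched antibiotics, to expose the medium's contribution.
3. Report any delay confined to standard base as medium-dependent. Use the base lacking both additions for the cost estimate and subsequent rescue tests.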